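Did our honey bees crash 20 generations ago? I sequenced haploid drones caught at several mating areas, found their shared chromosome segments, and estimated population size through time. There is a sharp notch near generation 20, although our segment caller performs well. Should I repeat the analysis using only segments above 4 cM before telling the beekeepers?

A notch's position need not match the age of the segments causing it. Accurately called segments from ancestors under 1.5 generations back, such as brothers' shared mother, can contribute to an IBDNe dip there. A 4 cM cutoff keeps those long segments and damages older estimates, so stay near 2 cM. Removing them greatly shrinks simulated dips, but real segments come undated. Findings vary between labs, so check for bees by simulating a smooth history and fitting with and without those segments. Announce no crash without independent evidence.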